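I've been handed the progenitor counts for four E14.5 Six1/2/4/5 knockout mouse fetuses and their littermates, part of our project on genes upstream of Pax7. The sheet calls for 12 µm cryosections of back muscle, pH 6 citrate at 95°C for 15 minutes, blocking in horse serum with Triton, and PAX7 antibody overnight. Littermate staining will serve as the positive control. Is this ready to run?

The deleted genes help control the very protein I'd count by. When a manipulation turns down a cell's identifying signal, faint cells and missing cells get the same score. I remember that strongly stimulated T cells lose surface CD161, probably by internalising it, and are called negative although they're still in the tube.

My knockouts probably have less PAX7 in each progenitor. The littermates would pass as positive controls while telling me nothing about sensitivity at that lower level. I'd be set to report complete absence where there is really a much reduced population.

So the sheet needs changing, because citrate and Triton suffice only for controls. Seeing the mutant cells takes acetone at −20°C for 10 minutes, followed by 10 minutes of air-drying before the block. Why it helps is unknown, as is whether citrate is still needed. I'll run each treatment alone and the two together on consecutive mutant sections, with no-primary controls, and use myosin to confirm that I'm in residual back muscle. Whichever gives the best specific nuclear signal in the mutant will go on the sheet for both genotypes.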